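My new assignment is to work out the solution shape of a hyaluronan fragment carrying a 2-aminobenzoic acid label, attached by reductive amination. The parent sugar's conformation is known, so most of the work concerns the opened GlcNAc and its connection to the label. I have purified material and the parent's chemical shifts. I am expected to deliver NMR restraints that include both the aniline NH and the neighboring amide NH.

The choice that matters most is pH, since I need two protons with opposite preferences. Habit says 6, and generic exchange rates say 7.5 to 8. Both are probably too low, because the aniline NH seems to exchange by protonation even in mild base, and the sugar amide can persist above 9.

I'll treat 9.4 as the favorite. It is known for just one compound, so I still need my own titration. In 95% H2O and 5% D2O, at the intended NOESY temperature, I'll run 1D spectra from pH 6 to roughly 10, with tighter steps past 8.5. I must watch those two protons individually, since the other amides may fade at different points. I'll acquire where the weaker one is at its best, cooling if both are marginal.

Next I need to know whether base changed the shape. Nearly identical proton and carbon shifts at pH 6 and my working pH would support one structure throughout. Otherwise, I may have only the alkaline form. Residues whose shifts match the parent can keep its geometry, while the opened ring needs an ensemble fitted to its own NOEs and couplings.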